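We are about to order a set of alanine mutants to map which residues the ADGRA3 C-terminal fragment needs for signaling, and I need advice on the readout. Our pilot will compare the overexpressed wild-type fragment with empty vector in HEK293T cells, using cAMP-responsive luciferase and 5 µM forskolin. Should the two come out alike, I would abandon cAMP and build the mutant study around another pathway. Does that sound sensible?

Expand the pilot to a receptor DNA titration at 0, 5 and 50 µM forskolin, each with and without pertussis toxin S1, which disconnects receptors from Gi/o except Gz. At 5 µM in HEK293T cells, the wild-type fragment's Gi/o effect offsets its Gs effect. Wild type and a dead mutant would look alike, and you would abandon a useful readout.

For each well of a 96-well plate, combine 0–100 ng receptor, 30 ng reporter and either 10 ng S1 plasmid or none, topping up to 140 ng with vector. Treat for 5 hours under one protocol, and divide by the corresponding vector control. Check surface expression and run known Gs and Gi receptors alongside.

A reversal, or an increase revealed by S1, indicates masking. Confirm it by comparing Gs knockout cells with their parent line at 5 µM.

Wild type raises the HEK293T signal without forskolin, and modestly at 5 µM with S1. Keep cAMP, and score the mutants under the pilot conditions that best separate stimulation from inhibition.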